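When an antibody carrying a peptide stains immune cells that lack its target, it is easy to blame a clumped preparation. In fact the peptide itself can bind those cells, through a partner still unidentified. The conjugate has an affinity that the antibody never had.

Purification tags can also sway a verdict. A kinase with one residue changed may work when joined to the tag MBP and barely work when joined to GST, possibly because MBP steadies it or GST worsens the fault. In both fields, a supposedly neutral addition helps to produce the result.

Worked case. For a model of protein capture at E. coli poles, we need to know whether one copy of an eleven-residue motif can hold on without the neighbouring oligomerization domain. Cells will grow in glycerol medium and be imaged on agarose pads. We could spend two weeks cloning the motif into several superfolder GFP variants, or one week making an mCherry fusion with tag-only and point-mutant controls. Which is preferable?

The quicker route lets one fusion represent the bare motif, so any stickiness in the addition will be assigned to the motif. Like the antibody's cargo, mCherry may add an interaction, in this case apparently with itself. As MBP possibly does, it could thereby hide a defect, here the loss of oligomerization. Both controls would be diffuse if foci needed motif and pairing together, and the model would wrongly assume capture of single copies.

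Take the GFP route. Compare a strictly monomeric variant, with arginine or lysine at 206, against the dimer-promoting variants V206A and N149Y. Two different substitutions guard against a quirk of either. Hold the linker, tagged end and protein concentration constant, and image the free tags too. If only the dimerizing fusions localize, make capture depend on pairing in the model. If the monomeric fusion localizes, the motif needs no added dimerizer, although it might still associate with itself.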